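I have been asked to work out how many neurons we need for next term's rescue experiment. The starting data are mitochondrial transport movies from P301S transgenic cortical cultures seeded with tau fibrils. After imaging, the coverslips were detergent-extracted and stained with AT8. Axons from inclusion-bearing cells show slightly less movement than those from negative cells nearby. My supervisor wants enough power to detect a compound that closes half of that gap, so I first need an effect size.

Ordinarily I would plug in the gap between positive and negative cells, but extraction can wash away widespread, seed-induced AT8 staining, leaving affected neurons among my controls. If a fraction f of them is equally impaired, I see only (1 − f) of the true deficit. At one half, my calculated sample size would roughly quadruple.

Evidence for this hidden staining is thin, and labs disagree about functional effects, so I need our own pilot. I will fix seeded and unseeded P301S cultures in detergent-free 4% paraformaldehyde, then permeabilise and stain for AT8 and a neuronal marker.

If AT8 separates them, I will record fresh cultures and leave them unextracted. With thresholds from unseeded cells, I can score neurons blind as inclusion-bearing, early-pathology or apparently unaffected, checking the filmed axon too. If AT8 is high in both, I will use MC1, pFTAA or extraction and drop the early class.

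Either way, I must compare transport in negative neighbours with unseeded P301S neurons before choosing my reference. The power calculation comes after that.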